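A total overstates its target whenever other things get through the step that was meant to exclude them. Water laboratories, for instance, treat samples with disinfectant and count the colonies that still grow as mycobacteria. In stagnant water, so many other microbes survive that the count can be tenfold too high. The error shows only when someone checks what the colonies are.

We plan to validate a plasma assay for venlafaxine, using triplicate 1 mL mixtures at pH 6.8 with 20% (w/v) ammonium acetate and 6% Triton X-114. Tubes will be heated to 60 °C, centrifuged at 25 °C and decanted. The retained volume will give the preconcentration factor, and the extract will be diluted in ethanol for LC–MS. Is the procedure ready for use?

This procedure also names a quantity after what ought to survive a selective step, so any other survivor will inflate it. Decanting corresponds to the disinfectant, retained volume to the colony count, and salty water to the unwanted microbes. Retained water would make the extract seem bulkier and the method less able to concentrate the drug, however well the triplicates agreed.

At 20–30% ammonium acetate, such water is present: the surfactant-rich phase settles between two aqueous layers, and decanting leaves the lower one. A colony count can be adjusted afterwards, but arithmetic won't take salt out of an extract. Amend the procedure as follows.

1. Identify the viscous middle band in a pilot plasma tube.
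2. Pour off the liquid above it.
3. Slowly aspirate the liquid below it, with a microsyringe tip at the tube bottom.
4. Centrifuge again and look for residual aqueous liquid.
5. Record the isolated phase's volume, and then dilute with ethanol.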